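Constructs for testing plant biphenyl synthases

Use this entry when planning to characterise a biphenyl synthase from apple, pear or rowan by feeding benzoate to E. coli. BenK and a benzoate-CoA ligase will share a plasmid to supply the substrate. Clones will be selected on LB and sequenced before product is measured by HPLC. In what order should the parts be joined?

1. Skip the two-gene supply plasmid. In E. coli on rich medium without added benzoate, these genes clone separately but give no correct clones together.

2. Include a benzoyl-CoA consumer in the first assembly, because that larger design is obtainable. Geobacter bbsABCD works, and a plant biphenyl synthase appears to, so try yours. The speed required of it is not established.

3. Sequence, assay thioester formation, and confirm that benzoate slows growth more than in transporter-free cells, since toxic constructs favour mutants. Take clones with both functions forward to HPLC.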